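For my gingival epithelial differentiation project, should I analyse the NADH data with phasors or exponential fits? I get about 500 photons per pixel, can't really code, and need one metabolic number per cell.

Use phasors. At 500 photons per pixel, a free two-component fit is noisy, whereas phasors need no fitting and average well across a cell. Use your microscope's phasor module if it has one, or FLUTE, which is free and needs no coding, though you may have to export your decays as TIFF stacks.

For your one number, I'd take each cell's intensity-weighted mean g coordinate. At the usual 80 MHz, higher g generally means more free NADH, often associated with glycolysis, and lower g means more bound. Look at s too, to check that your groups lie along one trajectory.

Calibrate each session with a known standard, such as coumarin 6 in ethanol at about 2.5 ns. Outline each cell's cytoplasm on the intensity image, by hand or in Cellpose's graphical interface, and keep thresholds and filtering identical throughout. Aim for 30 to 50 cells per condition in at least three independent cultures or donors, using those as your statistical replicates.

Fitting is the better choice if you need to compare with published mean lifetimes, or your lab already has a SPCImage routine. In that case, bin 3 by 3 for about 4,500 photons, fit two components with a measured instrument response, and report the amplitude-weighted mean lifetime.

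With either method, watch for keratin, whose roughly 1.5 ns fluorescence can pass for bound NADH and mimic a metabolic shift as cells differentiate. Exclude obviously cornified cells, but even basal cells are keratin-rich, so excite at 720 to 750 nm to reduce its share. Sweep once from 725 to 810 nm: lifetimes climbing towards 1.5 ns in your cells but not in fibroblasts suggest keratin, so stay below that rise. Blot for keratins at each stage, and treat an early and a late culture with 1 µM rotenone. Both should move towards higher g. If the late culture barely moves, or g tracks keratin abundance, be cautious about calling the difference metabolic.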